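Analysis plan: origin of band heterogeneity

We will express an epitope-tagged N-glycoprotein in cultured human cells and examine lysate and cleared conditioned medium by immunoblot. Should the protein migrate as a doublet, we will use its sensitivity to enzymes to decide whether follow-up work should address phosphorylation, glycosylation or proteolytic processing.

The customary analysis applies phosphatase and PNGase F separately and attributes a surviving doublet to cleavage or O-glycans. This is unsafe because, for an N-glycoprotein overexpressed in human cells, a doublet can resist each enzyme yet collapse with both. Activity on a control substrate does not establish activity on the target. Our protein may behave differently from the one in which this is known, so negative single digests will count as inconclusive.

Each sample will supply untreated, phosphatase-only, PNGase F-only and doubly digested aliquots, with matched denaturation, buffers and protease inhibitors. Deglycosylation will come first. All four will share a gel that resolves the deglycosylated species.

The primary comparison for each pair will be PNGase F against both enzymes. Any collapse unique to the double digest will be retested with orthovanadate, which should preserve two bands if dephosphorylation is responsible. Pairs meeting both criteria will advance to phosphorylation analysis, and only pairs surviving every digest will advance to cleavage and O-glycan testing.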